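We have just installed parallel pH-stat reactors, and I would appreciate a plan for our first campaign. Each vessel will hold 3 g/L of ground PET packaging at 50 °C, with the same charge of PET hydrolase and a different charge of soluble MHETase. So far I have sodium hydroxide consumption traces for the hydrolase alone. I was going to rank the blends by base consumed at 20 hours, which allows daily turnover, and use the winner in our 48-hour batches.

Give each run the full 48 hours. Free MHETase can hold back PET breakdown from the beginning, including at low doses, while the reward for clearing inhibitory MHET develops slowly. At 20 hours, conversion may decline across your doses even though a middle dose would finish ahead.

Base consumption can also hide that decline. Hydrolyzing dissolved MHET releases acid without dissolving any more plastic, so you need product measurements alongside the traces.

1. Keep the solids and hydrolase constant. Charge the vessels with 0, 1/6, 1/3, 1/2 and 1 mole of MHETase per mole of hydrolase, including the zero in every round.

2. Withdraw HPLC samples at 12, 24, 36 and 48 hours. Keep going if the blends are still gaining on the control.

3. Determine the moles of TPA, MHET and BHET, allowing for titrant volume and earlier withdrawals. Multiply their sum by 192.2 g/mol and divide by the PET mass charged to obtain conversion. TPA over that sum gives purity, and multiplying purity by conversion gives TPA yield.

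4. At each time, express conversion relative to the vessel without MHETase. The shortfall below one measures the net penalty, and the time at which a blend passes one is its crossover.

5. Pick the dose from the 48-hour values, and confirm it in a second set of ratios. Choose again if you later shorten the batches.

6. Run a vessel with catalytically inactive MHETase to isolate interference. In another, give the hydrolase alone a realistic MHET spike to gauge inhibition, and subtract that spike from the products.

The early penalty has not appeared consistently across laboratories, and its mechanism is unsettled, so treat steps 4 and 6 as the test for your enzymes. Repeat the series if you move to thick slurries, because greater MHET accumulation may shift both the crossover and the preferred dose.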